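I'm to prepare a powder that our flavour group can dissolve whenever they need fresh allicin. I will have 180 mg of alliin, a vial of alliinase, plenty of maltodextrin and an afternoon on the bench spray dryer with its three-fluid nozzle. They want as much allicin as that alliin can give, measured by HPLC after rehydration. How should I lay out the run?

The choice that needs most care is which solution goes where. I would naturally bury the enzyme in the middle to protect it. In maltodextrin at matched flows, though, that lowers the allicin by upwards of a fifth, and topping up with enzyme later won't recover it, because what the powder lacks is usable alliin. With the enzyme outside I can expect the full yield. Alliinase hardly needs protecting anyway, since it keeps almost all its activity through mild drying in this carrier. I won't substitute mannitol, where about half is lost.

Perhaps inner-fed enzyme converts some alliin while the droplets are wet and that allicin is then lost. That's plausible but unproven, and my choice doesn't rest on it.

First, I'll make 300 g of 3% w/w maltodextrin solution, containing 9 g of carrier, and divide it equally.

Second, I'll dissolve the 180 mg of alliin in one half. That is 2% of the total carrier, within the working range of 1–4%. The other half gets 18 mg of alliinase, for a 1:10 ratio. Ten times more enzyme would gain me nothing, and ten times less would halve the yield.

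Third, I'll connect alliin to the inner channel and alliinase to the outer, tracing both tubes by hand. Each pump will run at 2.5 mL/min, with the inlet at 120 °C and the outlet at or below 50 °C.

Fourth, I'll seal the powder with desiccant straight away. A week at 25 °C and 75% relative humidity would destroy most of its yield.

Fifth, I'll dissolve 100 mg, wait an hour and run the HPLC. On a dry basis that portion holds about 1.96 mg of alliin, so multiplying by 0.46 gives a target of 0.90 mg of allicin. If it's short, fresh enzyme will reveal whether any unconverted alliin is left.

I'll label the bottles now: alliin to the inner port, alliinase to the outer.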